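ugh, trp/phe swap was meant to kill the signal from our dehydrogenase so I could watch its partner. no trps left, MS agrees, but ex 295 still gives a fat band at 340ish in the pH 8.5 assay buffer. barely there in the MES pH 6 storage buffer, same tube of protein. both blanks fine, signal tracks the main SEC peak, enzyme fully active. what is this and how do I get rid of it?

That's most likely tyrosinate. Deprotonated tyrosine absorbs well at 295 nm and emits broadly around 340 nm, so it makes a convincing fake tryptophan. Ordinary tyrosines have a pKa near 10, but one beside a positive charge can have a pKa of 7 to 8, leaving it mostly ionised at pH 8.5 and mostly neutral at pH 6. If yours is a short-chain dehydrogenase, the catalytic tyrosine is the prime suspect.

To check, take matched absorbance spectra at pH 6 and 8.5 and look for gains near 295 and 240 to 245 nm. Then titrate up and back down, expecting the fluorescence to follow reversibly. Its excitation spectrum should also peak to the red of tryptophan's 280 nm. If emission rises without an absorbance change, the buffer may be accepting a proton from excited tyrosine, as concentrated phosphate can, so try a different buffer at 10 to 20 mM. A tryptophan-containing contaminant fits the pH switch poorly.

The easiest fix is to work at the lowest pH where binding and activity hold up, starting around 7 and using your titration as a guide. Moving excitation to 300 nm probably won't help much, because tyrosinate absorbs there too. Changing the tyrosine to phenylalanine should remove the band, but will kill activity if it's the catalytic one, so that only suits binding experiments.

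If you need pH 8.5, keep the dehydrogenase concentration low and subtract a matched sample without partner. Be careful, though, because cofactor, substrate or partner binding could shift that pKa and mimic a partner signal. Match the ligands in the control, and remember that NADH also absorbs the emission at 340 nm.

For clean measurements at that pH, I'd move the partner's signal out of the way by putting a dye such as Alexa Fluor 488 maleimide on a single cysteine. You can then follow intensity or anisotropy, checking by competition with unlabelled partner that the dye hasn't altered binding. That also lets you go back to the wild-type enzyme.

If you need to watch the partner's tryptophan site itself, incorporate 7-azatryptophan using a tryptophan auxotroph. Excite at 310 to 320 nm, where tyrosinate absorbs much less, and detect near 380 nm. Check that the unlabelled proteins plus any cofactor give no band there, and that the labelled partner still binds normally.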